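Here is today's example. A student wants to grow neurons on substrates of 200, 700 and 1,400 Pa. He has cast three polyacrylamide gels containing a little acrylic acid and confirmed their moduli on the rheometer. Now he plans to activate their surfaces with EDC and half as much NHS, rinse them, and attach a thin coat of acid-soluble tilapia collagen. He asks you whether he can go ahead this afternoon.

Yes, he can. When would that ratio worry us? It would if he were turning acidic tilapia collagen solution into the gel itself, where holding NHS:EDC at 0.1 lets stiffness track the EDC dose predictably. But look at what bears the load here. It is polyacrylamide, and its stiffness is already set. His reagents merely attach a coating, and a ratio of 0.5 is ordinary for that job. So he should activate with fresh reagents in MES buffer, rinse, add collagen, and check for even coverage as usual.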